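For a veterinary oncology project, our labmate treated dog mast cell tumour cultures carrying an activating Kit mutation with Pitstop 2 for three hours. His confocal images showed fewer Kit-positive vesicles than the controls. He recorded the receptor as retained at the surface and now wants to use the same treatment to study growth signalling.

Fewer vesicles may just mean less Kit. With clathrin alone inhibited, the mutant receptor can take a filipin-sensitive route to degradation within three hours. He should repeat the incubation with 50 µM Pitstop 2 plus 1 µg/mL filipin, including vehicle and single-drug controls. Retention can be claimed only if Kit lines the plasma membrane and a blot shows undiminished mature receptor (about 160 kDa) relative to a loading control. Those checks will show whether the approach transfers to dog cells, since its support is limited and varies among labs.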